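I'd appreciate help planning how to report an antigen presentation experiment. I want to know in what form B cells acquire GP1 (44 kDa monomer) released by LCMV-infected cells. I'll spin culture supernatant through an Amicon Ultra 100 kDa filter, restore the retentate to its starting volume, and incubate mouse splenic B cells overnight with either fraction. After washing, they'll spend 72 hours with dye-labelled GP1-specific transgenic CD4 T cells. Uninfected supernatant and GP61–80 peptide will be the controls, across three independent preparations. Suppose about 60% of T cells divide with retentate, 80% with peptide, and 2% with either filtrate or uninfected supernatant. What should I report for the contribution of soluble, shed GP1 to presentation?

A 100 kDa membrane holds back virions, vesicles and large complexes while letting a substantial share of a 44 kDa monomer through. Because the filtrate is undiluted and the retentate is restored to its starting volume, their activities can be compared directly.

The cut-off is nominal, so glycosylation or interactions with serum proteins and the membrane could hold some GP1 back. To hide an important contribution, though, that loss would have to be nearly complete. If free monomer drove the 60% response, even a third of it crossing should lift the filtrate above background, and yours would be identical to uninfected supernatant. GP1 held in stable large complexes would no longer be free monomer.

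Report that soluble, monomeric GP1 made no detectable contribution to presentation under these conditions, with 2% division for both filtrate and uninfected control, against 60% for retentate and 80% for peptide. Give the spread across the three preparations, and state that B cells acquired the antigen in a high-molecular-weight form, consistent with virions or vesicles.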